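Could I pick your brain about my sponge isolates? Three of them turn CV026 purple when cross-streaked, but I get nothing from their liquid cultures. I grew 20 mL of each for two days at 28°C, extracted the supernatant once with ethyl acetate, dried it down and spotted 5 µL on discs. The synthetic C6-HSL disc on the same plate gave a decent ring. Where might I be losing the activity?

My best bet is that the AHLs are opening up in alkaline culture medium. Marine broth and other peptone media often pass pH 8 within two days, and the ring-opened form neither activates CV026 nor extracts well. Check the spent medium's pH, then acidify half of a cell-free supernatant to pH 2 with HCl and leave it overnight at room temperature before extracting. Activity returning only in that half points to hydrolysis.

You may also be loading too little. Extract 50 to 100 mL two or three times with equal volumes of ethyl acetate containing 0.01% acetic acid, dry below 35°C and redissolve in 100 µL. Apply 20 µL in portions, letting the disc dry fully. Carry sterile medium spiked with 1 µM C6-HSL through alongside, since your standard disc doesn't test recovery.

Timing is the other likely problem, as AHLs often peak in late exponential phase. Next time, buffer with 50 mM MOPS at pH 6.8 and sample at about 8, 16, 24 and 48 hours.

If the spike survives but the cultures stay negative, they may produce more on a surface, so chop up and extract the agar beneath a lawn grown on your cross-streak medium. Spot a tenfold dilution too, because concentrated extracts can inhibit the reporter.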